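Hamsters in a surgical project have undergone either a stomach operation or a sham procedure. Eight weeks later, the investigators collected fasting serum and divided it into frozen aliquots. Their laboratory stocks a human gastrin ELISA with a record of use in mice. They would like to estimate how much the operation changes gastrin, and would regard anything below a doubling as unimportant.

Test the kit on hamsters with verified, sustained acid suppression and on matched normal hamsters before interpreting the surgery.

The reason follows from the signal. Suppose a normal reading contains a gastrin contribution S and background B. A true k-fold rise produces the ratio R = (kS + B)/(S + B). Poor recognition shrinks S, driving R towards one for any realistic k. A human spike adds its own well-recognised signal, while dilution can reduce S and B together. Both checks can therefore pass. A known biological rise tests S directly.

Run several identically handled animals per control group, alongside spikes and dilutions that bring high serum into the normal range. Estimate R as exp(mean ln suppressed − mean ln normal), with a log-scale Welch interval. Unless it clearly shows roughly the expected elevation, switch to a radioimmunoassay that does, and make no claim to have excluded a doubling.

A human kit published for mice can overlook their established hypergastrinaemia, although evidence is sparse and the mechanism unproven. These controls check the question in hamsters.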